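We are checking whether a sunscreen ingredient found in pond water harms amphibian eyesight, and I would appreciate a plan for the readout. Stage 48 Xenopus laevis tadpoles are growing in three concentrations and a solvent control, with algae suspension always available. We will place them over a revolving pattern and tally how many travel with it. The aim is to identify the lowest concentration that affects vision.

Each count in such a tally arises from two events: a tadpole swims a scorable path, and that path matches the pattern. Your final proportion is the fraction scorable times the fraction of those following. Animals with constant access to algae will often rest, lowering the first term and mimicking eye damage.

Therefore, move every group into fresh, algae-free medium at its assigned concentration 24 hours before the readout. Offer nothing until scoring is finished. Providing food before and during a session is a rule for avoidance learning and does not apply here.

Record direction after 15 minutes of rotation and again after 15 minutes in reverse, average the two proportions, and then restore the algae. Note the number of motionless animals at each concentration, because stillness alone says nothing certain about sight, and silently removing those animals thins your sample.

A day's fast is supported by bench experience only. Try it first on some control and top-dose animals to see that they tolerate it and that most keep moving.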